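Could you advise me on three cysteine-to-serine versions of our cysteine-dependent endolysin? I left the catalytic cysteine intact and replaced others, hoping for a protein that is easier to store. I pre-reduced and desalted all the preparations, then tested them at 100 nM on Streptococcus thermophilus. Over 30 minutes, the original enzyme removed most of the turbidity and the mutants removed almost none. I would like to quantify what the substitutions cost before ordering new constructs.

Endolysin turbidity curves are often sigmoidal, with an opening plateau that mutation can stretch from almost nothing to more than an hour. Your mutants could therefore still lyse briskly and eventually match the original's killing. Thirty minutes cannot settle that.

Hold the order and collect at least three hours of readings, one per minute, going longer if the curves have not settled. Keep every protein at 100 nM, begin near OD 0.6, and mix briefly at five-minute intervals. Run everything, including untreated cells, with and without 10 mM dithiothreitol. Reductant in the reaction can affect lag even after pre-reduction, so a rescue would not prove oxidation.

Once control decay is accounted for, model each completed curve as OD = F + D/[1 + exp((t − m)/w)], where F is the floor, D the total drop, m the midpoint and w the width. State each substitution's cost twice, as a change in lag, m − 2w, and a change in maximal rate, D/(4w).

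Long delays are not universal, so confirm your interpretation by plating treated and untreated cells at one and three hours.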